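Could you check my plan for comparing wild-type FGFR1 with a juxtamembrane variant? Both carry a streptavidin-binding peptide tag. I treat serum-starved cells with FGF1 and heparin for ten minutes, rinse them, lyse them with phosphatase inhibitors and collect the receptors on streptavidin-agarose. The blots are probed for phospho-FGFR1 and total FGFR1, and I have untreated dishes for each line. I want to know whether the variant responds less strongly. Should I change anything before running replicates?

A hasty verdict would reject these blots because FGF1 can stick to streptavidin-agarose. That matters when ligand recovered from the beads is the measure of binding, in which case FGF2 is the better starting choice. You are measuring receptor phosphorylation that occurred in living cells, and FGF1 on the resin contributes to neither of your bands.

Keep FGF1 and run your replicates. Divide phospho-FGFR1 by total FGFR1 in each lane, using unsaturated exposures, and compare the rise above untreated cells between the two lines.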